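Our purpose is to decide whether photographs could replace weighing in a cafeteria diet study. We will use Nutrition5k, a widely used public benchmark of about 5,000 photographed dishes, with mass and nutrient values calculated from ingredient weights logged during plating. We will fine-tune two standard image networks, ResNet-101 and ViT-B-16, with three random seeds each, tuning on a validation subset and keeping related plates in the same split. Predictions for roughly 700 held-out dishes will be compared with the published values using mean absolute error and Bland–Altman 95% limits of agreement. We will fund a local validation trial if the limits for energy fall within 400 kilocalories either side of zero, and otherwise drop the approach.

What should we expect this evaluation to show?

Limits of 400 kilocalories require an error standard deviation below about 204, assuming little bias. Networks like these could plausibly achieve a mean absolute error of 70 to 110 kilocalories. Allowing for larger misses on big portions and hidden oil, that suggests a standard deviation around 110 to 160, giving limits of roughly 220 to 310. Ordinary prediction error should therefore pass.

Leakage could flatter that result, but you are keeping related plates together. Sampling noise is also modest, since 700 reasonably well-behaved errors locate each limit to within a few tens of kilocalories, and three seeds will reveal unstable training.

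The reference values are more troubling. They come from logged ingredient weights, and Nutrition5k contains some implausible entries, including dishes credited with thousands of kilocalories that the pictured food could not supply. A network that judges such a plate correctly is charged with an enormous error. Suppose one label is wrong by 4,500 kilocalories. Across 700 dishes, it adds only about six to the mean absolute error, but about 29,000 to the variance. A standard deviation of 130 becomes 214, and your limits widen from 255 to 420. One bad record could thus reverse your decision. Both architectures and every seed would agree on the failure, because they share the same labels.

My forecast is a respectable mean absolute error, with a real risk that a few faulty labels push the limits past your threshold. I am sure of that sensitivity, though not of whether those records will fall in your test set. Before training, screen all ingredient weights and dish totals against fixed plausibility rules and the photographs, correcting or excluding only demonstrable recording errors. Then report the limits with both published and audited labels, agreeing now that the audited result decides the funding. On that basis, the approach is more likely than not to earn its local trial.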